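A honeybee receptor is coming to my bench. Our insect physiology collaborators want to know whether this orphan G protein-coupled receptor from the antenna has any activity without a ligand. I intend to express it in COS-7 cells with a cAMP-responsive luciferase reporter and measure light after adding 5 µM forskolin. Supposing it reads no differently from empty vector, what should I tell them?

Most people would add more receptor DNA, repeat the plate and then write "inactive". But more receptor could strengthen two opposing signals together. Forskolin and Gs stimulate cAMP production, while Gi/o inhibits it. In HEK293T cells at 5 µM forskolin, the ADGRA3 receptor's C-terminal fragment drives both pathways and hardly moves the reporter. If the bee receptor does the same in COS-7, I would be dismissing an active protein.

I'll therefore cross a receptor DNA series with zero, submaximal and high forskolin, starting at 0, 5 and 50 µM for five hours and calibrating those doses for COS-7. Every combination will run with and without pertussis toxin S1, which uncouples Gi/o apart from Gz, all under one protocol.

Each well of a 96-well plate gets 30 ng reporter, 0–100 ng receptor, either 10 ng S1 plasmid or none, and vector up to 140 ng. I'll divide its light by that of vector wells with the same total DNA and treatment. I also need surface staining and known Gs and Gi receptors as controls.

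If the effect switches direction or S1 brings out a rise, I'll treat the flat reading as masking and confirm with Gαs/olf knockout and parental cells at 5 µM. Each line needs its own baseline, since that knockout shrinks the forskolin response about tenfold in HEK293A.

A rise alone, untouched by S1, also goes to the knockout to test for Gs. A drop alone that S1 erases means Gi/o activity, which I can follow in the clearest single condition. If nothing moves despite good expression and controls, I'll report no detectable ligand-independent Gs or Gi activity in this assay.

My collaborator will ask, "But will this definitely catch it with a bee protein?" No. Whether such cancellation happens with this receptor in these cells is unsettled, and the controls only show that the cells' own pathways work. The design does let me look for opposing signals that one condition cannot separate, so I'll run the full plate before giving a verdict.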